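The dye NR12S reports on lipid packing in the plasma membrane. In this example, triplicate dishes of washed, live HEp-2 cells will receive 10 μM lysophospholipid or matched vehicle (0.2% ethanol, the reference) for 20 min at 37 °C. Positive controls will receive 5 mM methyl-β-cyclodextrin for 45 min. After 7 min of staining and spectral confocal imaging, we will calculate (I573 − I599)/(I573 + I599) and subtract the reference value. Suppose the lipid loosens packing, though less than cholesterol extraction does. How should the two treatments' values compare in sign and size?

Your lysophospholipid arrives with ethanol, which can itself loosen membranes, so the vehicle is the first thing to follow. At 0.2% it is roughly 35 mM, and most stays in the water, whereas substantial disordering generally takes hundreds of millimolar. It is also present in both the lipid and reference dishes, so its small effect subtracts out. If the cyclodextrin dishes lack ethanol, their difference from the reference could be slightly understated. To reverse the ranking, though, ethanol's effect would have to exceed the gap between the two treatments, which is unlikely against 45 minutes of cholesterol extraction.

The lipid itself enters the outer leaflet, from which some can be washed out or taken up and metabolised. That could shrink its signal, but seven minutes of staining followed by prompt imaging should preserve an effect in buffer free of albumin or serum. Cyclodextrin carries cholesterol into the medium and could also bind dye if left there. An ordinary rinse before staining removes it, and the cells will not replace the extracted cholesterol within minutes.

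NR12S then settles mainly in the outer leaflet, with little internalisation over this period, and dye left in water contributes very little fluorescence. Looser packing exposes it to more water and shifts its emission towards the red, lowering I573 relative to I599. Your ratio therefore falls, while differences in the amount of dye taken up largely cancel.

After subtracting the vehicle value, both treatments should be negative, with methyl-β-cyclodextrin giving the larger negative value and the lysophospholipid lying between it and zero. That holds whether the raw ratios are positive or negative, although the exact sizes will depend on your lipid and detection settings.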